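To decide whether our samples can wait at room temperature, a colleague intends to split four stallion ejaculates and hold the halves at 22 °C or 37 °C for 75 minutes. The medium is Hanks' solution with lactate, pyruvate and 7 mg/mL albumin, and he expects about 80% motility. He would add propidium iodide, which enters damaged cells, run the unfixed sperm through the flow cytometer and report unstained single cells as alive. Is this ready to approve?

The staining needs another look. With vigorous stallion sperm in this medium, his assay gives viability some 20–30 percentage points below total motility, although every swimmer is alive. Living cells probably stick together and drop out of the single-cell count.

He should first score motility and viability on one highly motile control and inspect it for clumps. A clear shortfall calls for the following preparation, which leaves a gap of a few points at most.

Stain one million sperm with 1 µL of LIVE/DEAD fixable red dye in 1 mL of Dulbecco's phosphate-buffered saline containing calcium and magnesium, for 30 minutes in darkness at room temperature. Fix in 2% paraformaldehyde and wash. Treat with 200 µL of 1% Triton X for 10 minutes, wash, and disperse in Accumax dissociation solution. Count dye-dim cells as alive and compare with motility again.

If the control shows no shortfall, he can keep propidium iodide when clumps are rare, and should compare both preparations when they are common. Approve the experiment with this control placed first.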